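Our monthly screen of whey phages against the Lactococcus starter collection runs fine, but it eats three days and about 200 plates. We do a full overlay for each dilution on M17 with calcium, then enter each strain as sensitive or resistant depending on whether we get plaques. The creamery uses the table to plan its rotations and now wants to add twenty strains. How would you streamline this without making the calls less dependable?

Switch to one lawn per strain and spot the dilutions onto it. Keep your M17 with calcium, prepare the dilutions once in a 96-well plate, and multichannel 5 to 10 µl of filtered whey, from undiluted to 10⁻⁵, onto square plates. Each holds about six samples, so twenty extra strains need roughly twenty plates per six wheys.

Include a known phage and host, plus a diluent spot. Call strains sensitive when you see individual plaques, and retest clearing without plaques by full overlay. If only a zone persists, enter "undetermined", since phage can sometimes multiply without plaquing. Before using that strain, check whether it raises the phage titre in broth, counting on a sensitive strain.

Small spots can miss scarce phage, so keep one full overlay of undiluted pooled whey for each apparently resistant strain entering the rotation. A milk acidification test is a useful extra check on those.

Run both methods together for one month, and switch once the calls agree.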